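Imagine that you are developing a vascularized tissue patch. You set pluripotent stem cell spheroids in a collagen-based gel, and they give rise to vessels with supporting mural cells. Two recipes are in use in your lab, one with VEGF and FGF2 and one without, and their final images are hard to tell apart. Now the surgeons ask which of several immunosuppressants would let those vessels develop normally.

You will be tempted to pick either recipe and start dosing. But a final photograph hides the history of a network. With added factors, these cultures tend to send sprouts outward. Without them, vessels begin inside the spheroids, probably using signals the cells make themselves. You can reach much the same area both ways, and a drug can ruin one process while largely sparing the other. Would half the VEGF cover both? You have no reason to think so, and with equal endpoints you may have no half-maximal dose to find.

So give every drug to both kinds of culture on one plate, using basal medium and medium with 50 ng/mL VEGF plus 20 ng/mL FGF2. Compare each with its own vehicle, looking at branches and cell shape as well as area. Damage in either medium goes in your report to the surgeons.

Remember that this picture comes mainly from morphology, and your gel may behave differently. Look for the sprouting difference around day 6, and test the drug-by-medium interaction over independent differentiations.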